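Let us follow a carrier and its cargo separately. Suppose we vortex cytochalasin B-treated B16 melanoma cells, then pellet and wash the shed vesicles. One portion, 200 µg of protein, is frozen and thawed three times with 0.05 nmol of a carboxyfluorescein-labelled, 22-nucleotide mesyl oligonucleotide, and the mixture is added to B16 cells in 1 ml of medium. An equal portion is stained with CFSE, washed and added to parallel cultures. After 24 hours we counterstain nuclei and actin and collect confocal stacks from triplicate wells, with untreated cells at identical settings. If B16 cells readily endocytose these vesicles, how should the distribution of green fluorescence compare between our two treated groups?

I start with CFSE, which was developed for living cells and relies on esterases and enclosed proteins to generate and retain fluorescence. Cytochalasin vesicles are membrane-bound portions of cytoplasm, so they should have both. Their labelled proteins should follow them into endosomes.

Freeze-thaw loading comes from liposomes and relies on membranes opening and resealing. These vesicles can do that too, although loading will be incomplete and the unwashed mixture will contain free oligonucleotide. Could that mimic delivery? The total is only 50 nM, whereas conspicuous unaided uptake usually needs high nanomolar to micromolar concentrations. I expect a faint background, though an oligonucleotide-only well would matter if the cargo signal proves weak. Unbound CFSE is largely washed away, and its reactive ester hydrolyses, so it should contribute little.

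Would cargo and carrier separate after uptake? A short oligonucleotide released into the cytosol tends to accumulate in nuclei, but that requires substantial endosomal escape, and nothing here promotes it. The mesyl backbone resists nucleases, which also limits the release of labelled fragments. Endosomal acidity will dim fluorescein in both groups without relocating it.

I therefore expect much the same distribution in both groups: green cytoplasmic puncta, often concentrated around the nucleus and lying inside the actin outline, with little diffuse or nuclear signal. The oligonucleotide group will probably be dimmer, although brightness is not comparable between these labels. That pattern would fit carrier and cargo entering together and remaining largely in endosomes and lysosomes, without demonstrating cytosolic delivery.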